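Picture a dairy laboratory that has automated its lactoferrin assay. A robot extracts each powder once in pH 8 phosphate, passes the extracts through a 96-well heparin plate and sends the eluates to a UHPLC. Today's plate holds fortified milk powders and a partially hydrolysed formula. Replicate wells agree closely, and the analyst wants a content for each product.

Wells can agree while all losing protein during extraction or capture, which external standards cannot correct. So spike each product and divide the measured increase by the amount added. Plain phosphate often suffices, although laboratories disagree widely on hydrolysed formula, for untested reasons. Below about 90% recovery, give the robot pH 6.0 phosphate containing 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20. These work best together, and less well towards pH 8. Under 100 mg/100 g, consider two or three extractions. The recipe's evidence is thin, so respike on your own plates.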